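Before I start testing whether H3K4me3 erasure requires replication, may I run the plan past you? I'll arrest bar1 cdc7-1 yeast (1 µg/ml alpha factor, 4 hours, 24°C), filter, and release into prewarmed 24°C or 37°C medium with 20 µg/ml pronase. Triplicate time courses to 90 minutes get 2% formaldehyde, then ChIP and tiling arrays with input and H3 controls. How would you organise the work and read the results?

Alpha-factor release ordinarily relies on Bar1 protease destroying residual pheromone. These cells lack it and receive a generous dose, so carryover could sustain mating-gene transcription and mimic failed erasure. Filtration with thorough washing, followed by pronase, supplies the missing function. Falling FUS1 RNA and budding will confirm release, since cdc7 cells still bud.

The comparison also relies on 37°C blocking replication without otherwise dominating methylation. Prewarmed medium and the interval before S phase should allow Cdc7 inactivation, which flow cytometry can verify. Heat does alter transcription and enzyme rates, enough to affect stress genes or a modest kinetic difference. However, it would not invalidate loss observed on unreplicated DNA, and a bar1 CDC7 culture at 37°C measures its contribution.

The plan is workable. Sample at arrest and roughly every 10–15 minutes, fix at a common temperature, and follow H3K4me3 relative to H3 at pheromone-induced genes that shut off in both conditions. Scale against stable loci or a spike-in, because arrays conceal global changes. Replication alone gives about twofold dilution per round. Loss at 37°C with 1C DNA shows that replication is unnecessary, whereas loss only in replicating cultures supports a requirement. The likeliest result is continued but slower erasure without replication, indicating that dilution assists demethylation or histone turnover.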